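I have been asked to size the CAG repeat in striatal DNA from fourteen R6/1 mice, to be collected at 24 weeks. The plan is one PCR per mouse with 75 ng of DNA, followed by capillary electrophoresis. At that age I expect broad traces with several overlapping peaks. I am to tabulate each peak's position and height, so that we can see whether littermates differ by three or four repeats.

With one reaction each, I couldn't tell a difference between mice from a difference between tubes. In expanded R6/1 striatum, local peaks shift somewhat in position and height between replicate PCRs, although the regular spacing persists. My 75 ng is about 10,000 genomes, which sounds ample, but perhaps only a small fraction of them amplify.

So I need the scatter first. I'll run eight independent PCRs from one striatal extract at 75 ng, size and fit them identically, and see which peaks recur. If they recur with standard deviations well below three repeats, and heights are comparably steady, single reactions with spot checks will do.

Otherwise I'll see whether three to five PCRs per mouse are enough, each run and fitted separately. I'll raise that to (s/d)² if it is larger, with s the measured standard deviation and d the standard error I need. Each matched peak would get its mean position and height, their standard deviations and a detection count, with inconsistent peaks flagged. Failing that, I can report the cohort's mean expansion.

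The eight reactions go on the first plate, and the table waits for them.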